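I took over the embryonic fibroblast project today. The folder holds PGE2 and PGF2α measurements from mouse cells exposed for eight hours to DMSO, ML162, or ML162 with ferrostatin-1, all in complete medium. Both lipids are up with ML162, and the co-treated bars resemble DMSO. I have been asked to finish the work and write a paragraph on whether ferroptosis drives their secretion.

Healthy fibroblasts release prostaglandins all the time, and ferrostatin-1 can turn that release down. So I don't know where the co-treated bars ought to sit. If the drug left any cell with a quarter of its output, a fourfold induction could survive untouched and still land on the DMSO value. I need to see the drug by itself.

I'll rerun everything together: DMSO (V), ML162 (I), ferrostatin-1 (F), the combination (IF), and complete medium in empty wells (M). Serum lot and timing will be identical, and I'll log cell numbers and death for each independent repeat.

My first look will be at F versus V, after making sure F clears the quantification limit. If they barely differ, the original reading of the rescue stands.

The result that matters most is IF/F beside I/V. I'll test it as the ML162-by-ferrostatin interaction in a two-way ANOVA on log concentrations, and show absolute values and confidence intervals. An IF/F around one and clearly under I/V means a block beyond basal suppression. Matching ratios mean I still can't say.

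Next comes "secretion." Live cells consume oxylipins from the medium, so dying cultures can look enriched without making anything. Each lipid has to be higher in I than in both V and M before I use that word.

If it holds, I'll repeat with erastin and with FSP1-overexpressing cells, which get their own uninduced baseline. I'll measure the prostaglandins each time, since Ptgs2 qPCR won't establish release. Neither rescue separates peroxidation from death, so I won't write that death is required. Any specificity claim must wait for apoptosis and necroptosis triggered without TNF.

Today's draft can say only that both lipids rose with ML162 and stayed at control levels with co-treatment, and that reduced basal production has not been ruled out.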